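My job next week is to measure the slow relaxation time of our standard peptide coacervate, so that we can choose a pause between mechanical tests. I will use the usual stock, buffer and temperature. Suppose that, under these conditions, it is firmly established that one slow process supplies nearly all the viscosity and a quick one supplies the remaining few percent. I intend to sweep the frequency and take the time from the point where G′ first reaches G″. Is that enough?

What could pull that point away from the slow time? In a fluid with two well-separated modes, it depends on how the viscosity is shared. When the quick mode has more than roughly a quarter of the slow mode's viscosity, the inverse crossover slides toward the quick time. That happens in some reconstituted condensates, and it would make my pause too short.

Our coacervate's quick process contributes only a few percent, which is far below that level. Near the first crossing it adds a little to G″ and almost nothing to G′. The crossing therefore belongs to the slow mode, with an offset of around ten percent or less, which is too small to affect my choice of pause. Separating the modes again would not change the decision.

I will collect points on both sides of the crossing, interpolate on logarithmic axes to find its frequency f in hertz, and calculate τ = 1/(2πf). Stress in that mode falls below one percent after five relaxation times, so I will set the pause to at least 5τ.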